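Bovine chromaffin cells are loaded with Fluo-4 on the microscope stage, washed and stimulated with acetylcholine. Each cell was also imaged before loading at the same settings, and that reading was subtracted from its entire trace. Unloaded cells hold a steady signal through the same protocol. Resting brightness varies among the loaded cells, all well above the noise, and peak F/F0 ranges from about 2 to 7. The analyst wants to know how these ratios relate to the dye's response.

The reading taken before loading is the decisive detail, because it contains each cell's own autofluorescence.

Write the resting signal as B + A + G, where B is cell-free background, A is autofluorescence and G is resting indicator fluorescence. Stimulation multiplies only G by the true fold change R, so the peak is B + A + RG.

Subtracting an empty region removes B alone, which gives:

F/F0 = (A + RG)/(A + G) = 1 + (R − 1) × G/(G + A).

As G falls below A, this ratio collapses toward 1 while the time course stays the same. That is a plausible, though untested, reason why barely fluorescent cells in unevenly labeled TH-Cre GCaMP6f cultures seem to respond weakly.

Here, however, the subtracted reading was B + A, and the unloaded cells show that it stays steady. The expression becomes:

F/F0 = RG/G = R.

The amount of dye cancels from the ratio. Average each corrected trace before stimulation to obtain F0, divide the peak by it, and compare cells as usual. These values are the dye's fold changes and need no grouping by brightness.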